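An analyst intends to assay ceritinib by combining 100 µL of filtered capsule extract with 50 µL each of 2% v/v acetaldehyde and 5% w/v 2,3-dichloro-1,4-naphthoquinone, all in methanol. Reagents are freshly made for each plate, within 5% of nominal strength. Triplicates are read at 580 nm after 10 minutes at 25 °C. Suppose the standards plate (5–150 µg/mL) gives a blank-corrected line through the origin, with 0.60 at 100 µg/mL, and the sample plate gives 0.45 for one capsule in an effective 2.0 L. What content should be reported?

The calibration slope is 0.0060 per µg/mL, so 0.45 corresponds to 75 µg/mL. Standards and samples undergo the same dilution in the well, so no further factor applies.

Reagent exhaustion is not a concern. Each sample well holds 7.5 µg of ceritinib, roughly 13 nmol, against about 18 µmol of acetaldehyde and a nominal 11 µmol of quinone. Both are in roughly thousandfold excess, and the line stays straight to twice the sample concentration.

The separate plates deserve more thought, because excess reagent can still set the rate if colour is developing at ten minutes. With first-order dependence on each reagent, a 5% change in both would shift the result by roughly 10%, or about 20% if the plates sat at opposite extremes. That requires aligned, maximal errors and a reaction far from completion. With fresh reagents and matched time and temperature, a few percent is more likely, and less near the plateau. A standard on the sample plate would check this if you need a tight release decision.

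Taking 0.45 as blank-corrected, report 75 µg/mL × 2.0 L, or 150 mg of ceritinib per capsule.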